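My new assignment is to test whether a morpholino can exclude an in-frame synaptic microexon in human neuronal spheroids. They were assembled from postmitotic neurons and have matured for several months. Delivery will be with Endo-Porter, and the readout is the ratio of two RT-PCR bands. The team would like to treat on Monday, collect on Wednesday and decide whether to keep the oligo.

A Wednesday verdict could label a working oligo inactive, or push us toward a harmful concentration. In mature retinal organoids, a low dose can do very little at first yet skip around a third of transcripts a month later, and weekly treatment can pass half. Support for that pattern is limited, and I don't know that it extends to these spheroids. Still, they too are compact and nondividing, so I should allow for it and check.

I'll propose a decision after four weeks. First I need a tolerated concentration, starting from 10 µM and judged by lactate dehydrogenase in the medium. Retinal tissue starts to suffer at about 25 µM, so I expect little headroom.

Then I'll compare dosing once with dosing every Monday, keeping a feeding log and parallel control-oligo spheroids of the same age. Weekly samples will give 100 × skipped / (skipped + full-length), backed by quantitative PCR. A low but climbing value means I should continue culturing and dosing before considering anything stronger.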